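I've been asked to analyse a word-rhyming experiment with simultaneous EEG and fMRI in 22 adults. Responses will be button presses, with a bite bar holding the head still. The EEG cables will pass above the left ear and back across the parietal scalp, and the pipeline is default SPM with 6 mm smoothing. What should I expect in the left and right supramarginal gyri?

Head movement is the obvious worry in a language task, but silent responses and a bite bar should keep it small. I'm more interested in the fact that software will decide what is eligible for testing by one fixed criterion. Whenever some true cases lack the required property, they drop out together, and the remainder tell a distorted story.

Drug-site mapping has this trouble. Sites tagged by an analogue are accepted only if the parent drug blocks tagging, yet real sites can fail, possibly because both molecules fit at once.

My criterion is brightness. A voxel must exceed 80% of the global mean in every volume of every participant. If the left gyrus is dim in just one person, I could get a right-only result and mistake it for unusual language organisation. I can't predict the exact location from the cable route.

EEG equipment, probably the cables, can darken images enough for SPM to discard real cortex, and a blank there means untested. So I'll first overlay all masks on the anatomy and examine each mean image. Where lost cortex still has signal, I'll divide the group's normalised, smoothed mean by each person's, guarding against near-zero denominators, and multiply their smoothed volumes by that map. Then I'll refit both levels and confirm that both gyri are covered.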